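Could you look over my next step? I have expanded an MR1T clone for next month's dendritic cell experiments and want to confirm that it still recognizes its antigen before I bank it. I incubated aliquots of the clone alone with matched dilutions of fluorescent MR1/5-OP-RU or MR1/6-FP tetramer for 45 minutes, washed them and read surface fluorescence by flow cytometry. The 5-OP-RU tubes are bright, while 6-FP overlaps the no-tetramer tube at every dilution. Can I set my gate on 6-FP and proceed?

Yes, use it in the normal way. The occasion for extra care with this control is an activation assay in which soluble MR1/6-FP is fed to dendritic cells. High concentrations can then stimulate a clone that ignores the same reagent on a plate. Your tubes hold only T cells, and you are measuring binding, so that concern does not apply.

Here is how I would finish.

1. Gate on live, single cells, using identical settings for all tubes.
2. Choose the lowest tetramer concentration that gives full, clear separation between the 5-OP-RU and 6-FP samples.
3. Place the positive gate just above the 6-FP population at that concentration, and copy it to the 5-OP-RU sample.
4. Record the percentage positive and the median fluorescence, and bank the cells if they stain as one uniformly positive population.

You need no additional control to conclude that the clone still binds MR1/5-OP-RU selectively. Next month's cocultures will need their own 6-FP titration with the dendritic cells present, but that is no reason to delay freezing.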